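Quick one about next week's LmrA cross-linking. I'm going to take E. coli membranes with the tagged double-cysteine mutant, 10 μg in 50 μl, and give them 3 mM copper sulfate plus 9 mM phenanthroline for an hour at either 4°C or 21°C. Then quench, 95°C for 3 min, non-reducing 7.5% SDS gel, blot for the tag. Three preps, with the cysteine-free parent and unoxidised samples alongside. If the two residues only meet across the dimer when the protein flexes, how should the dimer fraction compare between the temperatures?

If the cysteines meet only during flexing, the yield depends on how often they meet and how quickly each encounter is oxidised. Warming helps both, and the disulfides accumulate over the hour.

Copper treatment or heating to 95°C can aggregate membrane proteins, but to mislead you this would have to produce a discrete band at roughly 130 kDa. Aggregates more often smear or stay in the well, and your oxidised cysteine-free parent and unoxidised samples would expose such a band. Both temperature groups also get the same heating, so it is unlikely to create a difference.

Oxidation continuing after the quench could narrow the gap, because the cold samples get heated too. With EDTA in excess over copper and N-ethylmaleimide added before SDS, that should be negligible.

Expect a clearly higher dimer fraction at 21°C, with little at 4°C, measured as dimer divided by dimer plus monomer in each lane. A pair held permanently in contact would more likely cross-link well at both temperatures. Since oxidation itself also slows in the cold, the increase would be consistent with flexing without proving it.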